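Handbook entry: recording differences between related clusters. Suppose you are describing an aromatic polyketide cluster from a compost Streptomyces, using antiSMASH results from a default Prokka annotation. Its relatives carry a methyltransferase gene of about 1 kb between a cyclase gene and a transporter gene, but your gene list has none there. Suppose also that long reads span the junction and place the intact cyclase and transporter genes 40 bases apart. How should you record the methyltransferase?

A gene list comes up short either because the DNA lacks the gene or because the annotation leaves it out. Default Prokka causes the second kind of absence when a coding sequence overlaps a predicted RNA on either strand. That leaves a gene-sized interval holding only the RNA, and calls for rerunning antiSMASH on unannotated DNA.

1. Compare the available space with the gene's length, because a discarded annotation leaves its DNA behind. Forty bases cannot hold a 1 kb gene.
2. Note what supports the junction, because a misassembly could bring two genes together. Here, long reads run across it.
3. Keep the Prokka annotation for this question. Calling genes again cannot recover one from DNA that is not there.
4. Make the statement about this position, since that is what the reads establish. Include the flanking locus tags so that others can find it.

Enter the methyltransferase as absent between the cyclase and transporter genes, and cite the 40-base junction as the evidence.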